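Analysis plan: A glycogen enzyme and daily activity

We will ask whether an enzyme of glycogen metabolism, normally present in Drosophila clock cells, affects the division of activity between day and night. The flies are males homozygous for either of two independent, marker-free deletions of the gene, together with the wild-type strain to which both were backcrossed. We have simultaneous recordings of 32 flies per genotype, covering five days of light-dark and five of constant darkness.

The choice of comparator depends on whether any group is making an extra protein. Under tim-Gal4 overexpression, even an unrelated protein can alter day/night activity despite normal period and rhythm strength, so such experiments need driven controls such as lacZ and luciferase. Our flies carry deletions and express nothing through Gal4. The backcross strain is therefore the appropriate control, and the standard comparison will be used.

After excluding flies that died during recording, we will calculate (D − N)/(D + N) for each animal, with D and N denoting mean daytime and nighttime activity. Light-dark and constant darkness will be analyzed separately, using subjective day and night for the latter. Genotypes will be compared by one-way ANOVA and Tukey's test, and differences will be reported with confidence intervals. We will also present D, N, period and rhythm strength.

If both deletions depart from wild type in the same direction, we will conclude that losing the gene changes the daily distribution of activity. Because the deletions affect the whole animal, we will not assign the effect to a tissue.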